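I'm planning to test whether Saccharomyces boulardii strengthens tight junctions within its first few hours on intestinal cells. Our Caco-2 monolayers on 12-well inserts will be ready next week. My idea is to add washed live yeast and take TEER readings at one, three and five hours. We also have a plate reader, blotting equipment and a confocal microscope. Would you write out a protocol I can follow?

The essential change is to judge the barrier by tracer flux. Your TEER will probably climb whether or not junctions strengthen, because live yeast raise it nonspecifically for some six hours, even when junctions are coming apart. Yeast buildup on the surface is the suspected cause, though metabolism may contribute, and no accepted correction exists.

1. Measure TEER before treatment and discard monolayers that miss your usual threshold.
2. Prepare replicate inserts with medium only and with 0.1 and 10 yeast per cell. Run ordinary baker's yeast at both doses too. A dose-dependent resistance rise shared by both yeasts suggests a nonspecific response.
3. Deliver Lucifer Yellow to all apical chambers at 1 mg/mL when you add the yeast.
4. Read basal fluorescence, F, straight away and then hourly for no less than seven hours (excitation 425 nm, emission 540 nm). Fix your endpoint with a pilot run, since differences take hours to emerge.
5. Compute 100 × (treated F(t) − treated F(0)) / (control F(t) − control F(0)). Values dependably below 100 support strengthening, and values above it signal a leak. An early value near 100 is inconclusive.
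6. Assay cell death over the same interval, because dying cells also let dye through.
7. Harvest parallel inserts at two, four and six hours, and blot membrane-enriched extracts for occludin and ZO-1. Stain others for ZO-1 and look for gaps, broadened lines or zigzag borders.
8. Test secreted factors separately with sterile-filtered culture supernatant. TEER is appropriate for this arm because it contains no yeast cells. Read just after addition and about 90 minutes later against pH-matched medium.

Your strain may truly tighten junctions, but base that claim on dye and protein results, and believe them if they jointly contradict TEER. The conclusion will apply to Caco-2 cultures without mucus or flow.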